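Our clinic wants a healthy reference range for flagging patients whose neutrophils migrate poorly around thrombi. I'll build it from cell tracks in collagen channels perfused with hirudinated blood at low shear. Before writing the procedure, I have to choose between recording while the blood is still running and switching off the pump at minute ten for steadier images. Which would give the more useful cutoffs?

I need the running blood. Once flow stops, healthy neutrophils slow down and lose their tendency to crawl upstream. A range built on those tracks would define sluggish movement with no upstream preference as normal, so an impaired patient might pass. Using a range from flowing blood to judge stopped samples could instead flag healthy people.

The procedure will specify dyes added directly to the sample and whole blood perfused at 100 s⁻¹ throughout tracking. I'll set cutoffs for both speed and direction, and run patients the same way.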